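Finding normal enzyme activity in a culture extract, a cell biologist would ordinarily take the cells to be normal. But kidney cells lacking the protein Rac1 have excess activity of the contraction regulator RhoA just before division. Cells in other phases swamp the increase unless the phases are sampled separately.

A plant scientist can be misled too. A resistance gene may greatly reduce yellowing while leaves curl as much as ever, so a single severity grade shows little benefit. In each case, a large change in one part looks small once an unchanged part is included.

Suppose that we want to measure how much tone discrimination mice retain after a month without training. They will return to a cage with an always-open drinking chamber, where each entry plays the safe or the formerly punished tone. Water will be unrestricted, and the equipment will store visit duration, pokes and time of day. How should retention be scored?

A withholding rate over all visits would be another such blend.

| Summary | Responsive part | Masking part |
|---|---|---|
| Extract activity | Cells about to divide | Other cells |
| Severity grade | Yellowing | Curling |
| Withholding rate | Drinking attempts | Brief, probably casual visits |

Casual visits lack pokes whichever tone plays. They swell false alarms and shrink d′, making memory look poorer than it is.

The match has a limit. Cell phase can be confirmed with independent markers, whereas visit duration is measured after the tone begins, and a mouse may leave quickly because it remembers.

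Therefore, locate the brief, pokeless peak in safe-visit durations, preferably recorded before conditioning. If it is distinct, fix one cutoff covering it and exclude shorter visits for both tones, at training and retest. Compare the fractions removed, since an excess on punished visits suggests real avoidance, and present retention with and without those visits.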